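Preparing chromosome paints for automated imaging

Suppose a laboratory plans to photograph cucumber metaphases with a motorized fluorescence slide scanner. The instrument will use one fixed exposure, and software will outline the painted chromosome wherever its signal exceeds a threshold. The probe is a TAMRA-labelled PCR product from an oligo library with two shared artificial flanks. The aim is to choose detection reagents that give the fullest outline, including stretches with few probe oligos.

The usual choice is one labelled secondary per flank, with the complements left out lest they anneal, and this sacrifices signal. A double-stranded probe presents four different flank sequences, all accessible after hybridization. Supplying a secondary for each makes cucumber mitotic paints brighter and shows more of their sparsely covered regions, even though some secondaries pair in solution. The result is comparable to using single-stranded probes with two secondaries. Because the extra dye is on the chromosome, a scanner benefits just as a manual microscope does.

Obtain the two flanks as 33-mers, trimming each 35-nt flank by the 2 nt next to the genomic segment, together with their reverse complements. All four should carry TAMRA at both ends. Prepare them as a single 10 μM working solution.

For each slide to be scanned, mix 1 μL of this solution with 1 μL double-stranded probe, 10 μL deionized formamide, 2 μL 2× SSC and 4 μL 50% dextran sulphate. Denature the whole mixture, hybridize overnight at 37 °C, wash normally and set the scanner's exposure on slides prepared with all four secondaries.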